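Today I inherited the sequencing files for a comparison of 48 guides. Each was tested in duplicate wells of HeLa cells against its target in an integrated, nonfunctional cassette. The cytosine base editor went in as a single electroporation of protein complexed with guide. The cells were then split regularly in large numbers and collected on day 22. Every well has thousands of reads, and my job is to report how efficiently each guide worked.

Does day 22 matter? It would if these cells had been making editor throughout, since weeks of competition can then favor cells that edit poorly and lower the measured fraction. But they received protein once, and it would have cleared within the first few days. After that, edited and unedited cells differed at a cassette that does nothing, so I have no reason to expect either to take over. I will use this harvest as it stands, divide C-to-T reads by total reads at each target position, and average the duplicates after checking that they match.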